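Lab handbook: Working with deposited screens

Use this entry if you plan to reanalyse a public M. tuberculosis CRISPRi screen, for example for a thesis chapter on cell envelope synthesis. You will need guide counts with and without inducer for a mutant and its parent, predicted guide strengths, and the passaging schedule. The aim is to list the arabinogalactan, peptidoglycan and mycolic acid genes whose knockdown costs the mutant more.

1. Retain flat, heavily depleted genes. In these screens, genes lacking a dose response tend to be very sensitive in the parent and more so in the mutant, and the area between curves can miss them.
2. Match generations, because depletion accumulates with growth.
3. For each gene and strain, fit log2 fold change against strength s (0 to 1) with the Bayesian model f(s) = B/(1 + exp(−H(s − M))). Leave f(0) free and permit a negative midpoint M, so curves can begin near their plateau B. H sets steepness.
4. Calculate both area and f_mutant(0) − f_parent(0). Accept genes when either 95% posterior interval excludes zero, since demanding both discards the additions. Negative differences mean greater mutant sensitivity.
5. For genes called only at zero, check that several raw weak guides show larger strain gaps than similarly depleted guides from uncalled genes, because poor fits could give unstable intercepts.

Is this sure to work? You can rely on keeping every area hit while testing for differences it can overlook. The combined list's false-positive rate isn't established, however. Present the union as candidates, naming the score behind each.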